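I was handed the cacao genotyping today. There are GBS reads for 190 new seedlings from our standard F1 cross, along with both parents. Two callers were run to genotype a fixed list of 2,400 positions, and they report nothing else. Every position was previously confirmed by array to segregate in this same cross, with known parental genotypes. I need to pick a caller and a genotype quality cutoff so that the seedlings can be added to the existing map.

My first thought is to compare errors at the shared, segregating markers. When would that mislead me? It does so when callers also discover sites. A caller that overcalls heterozygotes then turns monomorphic positions into rare-allele SNPs, even at a strict cutoff, and a comparison of segregating markers never sees them.

Here both callers report only the listed positions, and all of those are known to segregate in this cross. There are no monomorphic sites in either output to become false SNPs. The shared, segregating markers are the whole product, so the ordinary comparison is right.

1. I will remove poorly sequenced seedlings and any that do not belong to the family.

2. I will filter each output at a range of genotype quality cutoffs, since the same score need not mean the same thing in both programs. At each cutoff I will keep markers called in about 80% of individuals or more.

3. I will take each marker's cross type from the array. At AA×Aa markers, I will count aa seedlings and parental calls that contradict the known genotypes. At Aa×Aa markers, any seedling genotype is possible, so I will count homozygous parental calls.

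4. I will plot errors against retained calls and take the caller with fewer errors at matched yield, using a cutoff that leaves enough markers to cover the map.

5. I will check that about half the seedlings are heterozygous at each marker, that minor allele frequencies lie near 0.25 or 0.5 as expected, and that markers fall into their established linkage groups.

A seedling falsely called heterozygous still looks Mendelian at these markers, so I will describe my counts as detectable errors. If the two curves are practically the same, I will keep whichever caller is easier for us to run and move on to the map.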